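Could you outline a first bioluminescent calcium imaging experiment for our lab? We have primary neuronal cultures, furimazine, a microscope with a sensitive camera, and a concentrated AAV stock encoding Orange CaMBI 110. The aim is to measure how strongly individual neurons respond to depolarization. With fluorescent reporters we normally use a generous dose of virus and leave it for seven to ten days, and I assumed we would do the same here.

Your usual wait is the main thing to change. Too much Orange CaMBI 110 produces fluorescent puncta, and neurons that have them give off little bioluminescence and show no response. With a generous dose, a culture can be usable on day 4 and extensively aggregated on day 5.

Reserve the microscope for the fourth day after adding virus. For a fallback session, transduce another batch later, because leftovers from the first will keep accumulating sensor. Prepare a calcium-insensitive luciferase control as well.

Beginning on day 3, examine fluorescence under high magnification every day and tally the share of cells with puncta. The timing comes from limited, qualitative evidence, and lower doses may lengthen it, so your tally has the final say. You are ready when the label is evenly spread and a companion dish gives detectable luminescence that climbs in high potassium.

Should the light disappoint, let the fluorescence guide you. Weak but evenly filled cells may benefit from an extra day. Punctate cultures should be replaced with ones imaged earlier or given less virus.

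Get your brightness from the optics. Use a high-aperture 40× objective without an emission filter, bin 2×2, and expose for 2 seconds in 100 µM furimazine. Save a fluorescence image of each field, record resting frames, and bring potassium to about 30 mM.

Use the saved images to exclude punctate cells before anyone looks at responses, and publish the fraction excluded. Keeping them would bias your estimate low.

The baseline falls as substrate is spent. For brief recordings, fit resting frames with B(t) = (B₀ − P)exp(−kt) + P, which decays from B₀ to plateau P at rate k. Each response is L(t)/B(t) − 1, where L is luminescence minus background. Expect a moderate rise in diffuse cells and almost none in the control.

If you need a looser schedule, consider the indicator BRIC with its substrate diphenylterazine.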